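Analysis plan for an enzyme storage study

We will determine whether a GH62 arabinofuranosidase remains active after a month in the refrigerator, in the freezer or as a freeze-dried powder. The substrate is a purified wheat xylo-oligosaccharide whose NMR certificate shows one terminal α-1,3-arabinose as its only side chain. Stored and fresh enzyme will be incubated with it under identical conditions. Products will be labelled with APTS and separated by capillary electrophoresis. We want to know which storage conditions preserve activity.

An unchanged peak can be misleading when arabinose sits beside a xylose carrying another arabinose or glucuronic acid. Fully active GH62 may then fail even in a long digest, while GH51 succeeds. Our substrate has just one uncapped side chain, so no neighbouring decoration exists. We will therefore read cleavage directly as GH62 activity, and no GH51 comparison is needed.

Each run will include undigested substrate, a fresh-enzyme digest and the corresponding linear standard. We will identify the substrate peak from the undigested sample and the product by comigration with the standard. Conversion will equal product peak area divided by the sum of product and substrate areas. We will compare replicate digests at a time when fresh enzyme has not yet exhausted the substrate, and interpret lower conversion as activity lost in storage.

Reports on neighbour effects are mixed, so anyone adapting this plan to more decorated substrates should first check their enzyme on known isolated and adjacent substitutions. For this study, the fresh-enzyme control is sufficient.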